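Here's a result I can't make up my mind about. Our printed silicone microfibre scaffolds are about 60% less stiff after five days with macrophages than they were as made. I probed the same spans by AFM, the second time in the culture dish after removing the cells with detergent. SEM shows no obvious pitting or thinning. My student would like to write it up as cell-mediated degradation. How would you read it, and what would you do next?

I wouldn't call it degradation yet. If the first measurement was dry, you have also changed the environment, and that is my leading suspect. Slender IP-PDMS spans can lose more stiffness than yours did from immersion alone, possibly because slight swelling releases built-in tension. The effect may differ for your silicone and geometry, so measure it. Detergent or serum lipid uptake could add to this. Macrophage oxidation remains possible, since SEM wouldn't show network damage.

First, rinse the existing scaffolds thoroughly, dry them gently and remeasure. Recovery would argue strongly against degradation, although failure to recover wouldn't prove it.

Then run these with at least three scaffolds each, taking baselines in liquid once readings settle:

- Measure fresh scaffolds dry and then submerged to isolate immersion, recalibrating the AFM's deflection sensitivity in liquid. If immersion is responsible, I'd expect most of the drop within an hour.
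- Incubate scaffolds in complete medium without cells for five days, measuring before and after detergent to separate those two effects.
- Repeat with macrophages, using identical washes and measurement temperature.

Use small midspan deflections, and also indent a supported region to help distinguish lost tension from a lower modulus. Don't calculate the missing wet baseline from the modulus, since models without tension can underestimate it severalfold.

If the macrophage group shows extra, irreversible softening, look for chemical change by Raman or XPS and test whether suppressing oxidant production prevents it. That would give your student a good case. For now, the result is that the spans are less stiff in liquid, after culture and washing, than as made.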